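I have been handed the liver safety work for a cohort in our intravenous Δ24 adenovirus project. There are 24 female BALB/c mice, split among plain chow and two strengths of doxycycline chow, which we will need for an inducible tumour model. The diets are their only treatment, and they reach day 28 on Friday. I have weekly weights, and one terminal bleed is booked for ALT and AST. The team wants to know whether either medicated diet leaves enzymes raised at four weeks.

My first thought is whether one bleed is enough. After a moderate intravenous dose of Δ24 virus, it would not be. Incoming capsids can kill Kupffer cells, the liver's macrophages, and the accompanying enzyme rise at about 12 hours may be gone two days later. Viral gene expression in the liver is linked to a separate, sometimes severe injury at 48–72 hours. A normal result in either window cannot vouch for the other.

These mice, though, have had nothing but chow. They carry no injected capsids and no vector genes, and there is no injection from which to count 12 hours. Their exposure is continuous, and the question concerns their state on day 28. The booked bleed answers that, so I will keep it.

1. I will weigh each mouse and record its condition on Friday morning.
2. I will collect blood in one session, alternating among diets and using the same technique throughout.
3. I will separate the serum promptly and note any haemolysis, which can inflate AST.
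4. I will run ALT and AST on coded samples in one batch.
5. I will inspect the distributions, take logs if they are skewed, and use one-way ANOVA with Dunnett's test against plain chow. Since food is assigned by cage, I will analyse cage means.
6. I will report differences with confidence intervals beside the weights, and keep fixed liver in case anything needs explaining.

My conclusion will cover these diets at four weeks. When a later cohort does receive virus, I will book both an early and a late bleed. Labs report mixed patterns of injury, so I will check the timing in a pilot with our own vector, dose and strain. Friday's collection can go ahead as written.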